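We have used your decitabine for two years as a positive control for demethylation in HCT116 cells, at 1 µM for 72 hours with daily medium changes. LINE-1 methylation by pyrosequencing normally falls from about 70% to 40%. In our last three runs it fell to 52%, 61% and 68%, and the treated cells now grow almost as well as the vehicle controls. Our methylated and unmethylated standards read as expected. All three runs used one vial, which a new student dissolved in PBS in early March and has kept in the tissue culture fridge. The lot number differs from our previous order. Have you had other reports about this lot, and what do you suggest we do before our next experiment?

The likeliest cause is that the decitabine has degraded in the refrigerated PBS. It hydrolyses in aqueous solution, and refrigeration only slows this, so such solutions should be used within hours. Your progression from 52% to 61% to 68%, together with the loss of growth inhibition, fits a stock losing activity over time. A weak lot would more likely give a similar shortfall in every run, and your standards argue against an assay problem.

I can't see complaint records here, so I can't say whether others have reported this lot. Please send technical support the lot number and these results, and ask for a lot history check and the certificate of analysis.

Before your next experiment, discard the PBS stock. Raising the dose won't reliably compensate, because the remaining concentration is unknown. Dissolve a fresh vial in anhydrous DMSO at 10 mM, which is 2.28 mg/mL, and store tightly capped, dated, single-use aliquots at −80 °C. Let the vial reach room temperature before opening to keep moisture out. Each day, thaw one aliquot and dilute it into medium immediately before dosing, using an intermediate dilution to reach 1 µM accurately and matching the DMSO in your controls. Check that nobody is preparing all three days' medium in advance, and add the storage details to your written protocol.

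To confirm recovery, run vehicle and fresh drug at 1 µM for your usual 72 hours, seeding sparsely enough that the cells divide throughout. Ideally, use unopened powder from the questioned lot alongside a different lot. You should see slower growth by the end and LINE-1 methylation near 40%.

If both lots work, storage was the problem. If only the questioned lot fails, request a replacement with those data. If both fail, thaw early-passage HCT116 and test for mycoplasma, which can break down nucleoside analogues. Once a run works, keep some of its DNA as a reference for future pyrosequencing.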